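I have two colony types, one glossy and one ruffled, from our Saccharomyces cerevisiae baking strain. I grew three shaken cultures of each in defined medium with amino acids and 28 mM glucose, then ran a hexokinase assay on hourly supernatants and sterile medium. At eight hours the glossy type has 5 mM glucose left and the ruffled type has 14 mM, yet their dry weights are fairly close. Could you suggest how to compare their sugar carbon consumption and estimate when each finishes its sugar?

Curves like these arise because the assay counts only the glucose still in solution, so both uptake and conversion outside the cell lower the reading. Conversion matters in aerated Burkholderia, Pseudomonas and their relatives, where most of the missing glucose can linger as gluconate even if no glucose dehydrogenase is annotated. For those cultures you would sum glucose and its oxidation products. You are growing baker's yeast, whose well-established physiology is to import and phosphorylate glucose without building an appreciable gluconate pool. Glucose loss is therefore a sound measure of uptake.

Calculate 6 × (starting glucose − remaining glucose) for each flask, using the sterile medium as your baseline. At eight hours, your figures give 138 mmol of carbon per litre for the glossy type and 84 for the ruffled type. Plot these values over time with dry weight, and judge the difference against replicate variation. Bracket exhaustion between the last positive reading and the next sample.

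Similar dry weights are plausible, since much of the consumed carbon leaves as ethanol and carbon dioxide.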